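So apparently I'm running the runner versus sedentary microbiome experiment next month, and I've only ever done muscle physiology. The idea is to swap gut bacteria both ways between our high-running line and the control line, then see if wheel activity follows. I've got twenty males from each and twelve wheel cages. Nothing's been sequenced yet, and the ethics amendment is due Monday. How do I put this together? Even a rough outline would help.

I'd use four groups of ten, with each line receiving either its own flora or the other line's. The own-line transplants control for the antibiotics and gavage, which can themselves change running.

- Before treatment, collect faeces from several cages per line and freeze aliquots at minus 80, at about 100 mg/ml in PBS with 15% glycerol and 0.05% cysteine.
- Pilot both directions in a few extra mice, following them for four weeks. A transplant can take one way yet fail the other despite antibiotics, which could look as though bacteria don't affect running.
- Stagger four batches of ten, with every group represented in each. Record six days of baseline running, one mouse per wheel.
- Give seven days of antibiotics in the water, typically ampicillin and neomycin at 1 g/l each and vancomycin at 0.5 g/l. Weigh daily.
- After two days of plain water, gavage 200 µl on three consecutive days, then weekly. House groups separately, using several cages each, because cagemates share bacteria.
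- Retest running three weeks later, comparing days five and six with adjustment for baseline, batch and cage.

Save pellets at baseline, after antibiotics and at retest, using 16S qPCR to check depletion and sequencing to check that donor taxa replaced native ones, since total load rebounds regardless. Send some baseline samples now to see whether the lines differ.

Monday's amendment needn't wait for that. Cover the pilot, antibiotics, repeated gavage, single housing, wheel access, faecal sampling and weight loss limits, and justify numbers using your existing running data. Allow about ten weeks after the pilot, and expect ten per group to detect only large effects.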